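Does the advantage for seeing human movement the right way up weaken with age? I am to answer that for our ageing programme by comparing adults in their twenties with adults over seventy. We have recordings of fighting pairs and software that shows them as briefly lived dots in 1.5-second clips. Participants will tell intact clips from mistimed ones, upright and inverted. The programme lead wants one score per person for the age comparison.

The age comparison rests on which joints share a time offset. If I shift each limb as a unit, these displays give about the same threshold either way up, even in people who otherwise show a clear inversion cost. Both groups could then score near one, and I might wrongly report that age makes no difference. Nor would such a score show that an older person lacks biological motion processing.

I'll therefore offset the joints within each limb differently, which roughly doubles thresholds under inversion. Each headless figure keeps three random limbs of three joints, and three random offsets are shuffled across the joints of every limb. I'll show nine dots at a time, moving each to another joint after 120 milliseconds, and invert the intact and scrambled clips together.

Adjusting the offset spread gives me each person's 75 percent correct threshold in each orientation. Their score is the inverted threshold over the upright one. I'll give both age groups this same within-limb task and send the lead a comparison of those ratios.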